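A frozen water extract of a dried blood spot can contain more of the metabolite NAD+ after storage than before, although NAD+ falls on the card itself. Enzymes probably survive drying and keep converting related compounds.

In a bead-binding experiment, a protein with one region deleted can break down in cold cell extract while the complete protein persists. The proteasome, a protein-destroying complex, may be responsible. The deletion then wrongly appears to prevent binding. Both samples keep reacting while the experimenter waits.

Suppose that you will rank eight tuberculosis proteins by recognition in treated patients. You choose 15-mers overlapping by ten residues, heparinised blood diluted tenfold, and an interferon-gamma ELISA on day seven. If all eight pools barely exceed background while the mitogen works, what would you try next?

Long contact with an active mixture can deplete a starting ingredient, so that its loss is read as a biological finding.

| Case | Wait | What changes | False reading |
|---|---|---|---|
| Blood spot | Storage | NAD+ | Wrong level |
| Beads | Hours | Shortened protein | No binding |
| Culture | A week | Probably peptides | No recognition |

Replacing the candidates could therefore throw away good antigens. Denaturing the enzymes, as one can for an extract, would kill the culture.

Change the format first. Short peptides can fail in week-long whole blood, probably because proteases clear them before proliferation is sustained. The effect isn't found everywhere, so test a known antigen as both peptides and protein, overnight and for seven days, including unexposed donors. If its peptides work only overnight, repeat the screen with all eight as recombinant proteins at 5 µg/mL, keeping endotoxin below about 0.1 EU/mL. Otherwise stay open to other causes, and never rank across formats.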